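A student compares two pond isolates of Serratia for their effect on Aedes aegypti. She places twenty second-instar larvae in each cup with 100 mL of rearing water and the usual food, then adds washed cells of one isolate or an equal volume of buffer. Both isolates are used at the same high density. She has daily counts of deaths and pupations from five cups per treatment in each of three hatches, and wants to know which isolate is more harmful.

Deaths after bacterial feeding can reflect water restriction as well as infection when a dense suspension in sugar is an adult mosquito's only drink. Keep that in mind as you answer these questions.

**Question 1. Does this student need an extra treatment to separate thirst from infection?**

No. Her animals are larvae living in 100 mL of water, so the problem of adults depending on a contaminated sugar feeder does not arise. With such adults, she would supply a separate water feeder and keep matched cups without one, because lack of water can shorten life much more with a mild strain than with an aggressive one. Here, her buffer cups are the appropriate control, and the usual comparison stands.

**Question 2. How should she analyse the counts?**

She should first make one record per larva, giving its treatment, cup, hatch, last day observed and outcome. Next, she should check that the buffer controls survived and developed normally in every hatch. She can then plot the cumulative proportion dying as larvae in each treatment, treating pupation as a competing outcome and censoring any that were still larvae at the end.

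To compare the isolates, she should fit a Cox model for larval death, with treatment as the predictor, hatch as a stratum and cup as a random effect. Individuals leave the risk set when they pupate. After checking that the hazards are roughly proportional, she should report the hazard ratio between isolates with its 95% confidence interval, along with each isolate's comparison against buffer.

**Question 3. What may she conclude if one isolate consistently kills faster?**

She may conclude that it is more harmful to larvae at this density under these rearing conditions. She needs no qualification about drinking water. The counts alone do not reveal how the isolate kills, or how it would affect adults.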